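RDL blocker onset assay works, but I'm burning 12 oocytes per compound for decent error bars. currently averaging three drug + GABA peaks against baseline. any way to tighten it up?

I'd stop averaging the three peaks and fit a time course for each oocyte. If block is still developing, those peaks sample different points on a changing curve, so averaging discards the onset information and makes the result sensitive to timing.

- Start from a stable baseline. Require three GABA responses within about 5 to 10% of each other before adding drug, and normalize each cell to their mean.
- Collect more points per cell. Try eight to twelve pulses of 5 to 10 seconds, one per minute, in continuous blocker. Fit the falling phase to an exponential with a plateau, or use time to half block, and average the log values across oocytes.
- Fix the timing and agonist level. Use programmed valves, constant flow and GABA near each batch's EC50, since onset can depend on how much the channels open.
- Choose a concentration you can resolve. Aim for a half-time of two to three minutes, and compare compounds at matched concentrations or by the slope of rate against concentration, where that is linear.
- Keep currents modest. Around 0.5 to 2 µA limits series resistance error and chloride shifts.

Try your existing data first by plotting the three peaks separately against actual exposure time. If they are still falling, the longer series should help. If they are already level, onset is faster than your sampling, so apply blocker during a steady GABA response and fit that decay, allowing for desensitization and solution exchange. If the scatter is mostly between frogs or days, spread each compound across batches and express it relative to a same-day reference blocker.

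If the first peak is above baseline, averaging may be canceling potentiation against block. Lotilaner arriving with low GABA can enlarge the first fly RDL response before inhibiting later ones, though other blockers may not. Check by coapplying drug and EC10 GABA for 30 seconds to unexposed oocytes, with vehicle and fipronil controls, measuring peak and end-of-pulse current. Report any overshoot separately and leave it out of the fit.

Pilot the longer series with one compound on five or six oocytes from two batches, plus a couple of vehicle cells for rundown. You need about a 30% drop in relative scatter to get the same precision from six as from twelve. With sticky blockers, flush the chamber and lines thoroughly between cells, since carryover starts the next oocyte's block early.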